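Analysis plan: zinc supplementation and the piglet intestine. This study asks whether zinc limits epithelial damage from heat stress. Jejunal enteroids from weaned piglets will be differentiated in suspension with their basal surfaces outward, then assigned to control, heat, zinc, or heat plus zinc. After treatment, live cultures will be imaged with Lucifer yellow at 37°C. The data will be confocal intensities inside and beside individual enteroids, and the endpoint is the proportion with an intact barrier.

We will define an intact enteroid as one that loads with dye, retains it and releases it after EDTA. Differentiated basal-out enteroids can secrete Lucifer yellow into their sealed lumens, probably through apical BCRP. Counting bright lumens as damaged could therefore make protection by zinc look like harm.

Support comes from limited human work, and findings differ among laboratories. A pilot will establish whether our pig cultures accumulate dye. If healthy lumens remain dark and fill only after EDTA, we will score exclusion. If they accumulate it, we will proceed as follows.

1. We will verify orientation by ZO-1 or actin staining. Small, round, thin-walled enteroids will be tallied separately because their barriers may be immature.
2. Cultures will receive 100 µM Lucifer yellow at 37°C for 30 minutes, adjusted to the plateau seen in the pilot. The end of loading defines time zero.
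3. We will track about 40 enteroids per group for 90 minutes in calcium-containing medium. R is luminal intensity divided by neighboring bath intensity, and retention is R(t)/R(0).
4. We will add EDTA above the total divalent cation concentration and reimage 30 minutes later. Previously sealed lumens should dim sharply, with R approaching one.
5. The retention threshold will be chosen to separate untreated from EDTA-treated controls. We will compare the proportion meeting all three criteria across treatments within each animal's line. Lumens that never load will be reported as indeterminate, since either leakage or weak pumping could be responsible.
6. In parallel wells, we will remove bath dye and follow background-subtracted luminal intensity as a fraction of its initial value. This can expose leaks that ongoing transport conceals.
7. Further wells will be loaded with the BCRP inhibitor Ko143 present to test the mechanism, since heat or zinc might change transport.

If loading proves unreliable, we will use 4-kDa dextran exclusion, accepting that it can miss small defects.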